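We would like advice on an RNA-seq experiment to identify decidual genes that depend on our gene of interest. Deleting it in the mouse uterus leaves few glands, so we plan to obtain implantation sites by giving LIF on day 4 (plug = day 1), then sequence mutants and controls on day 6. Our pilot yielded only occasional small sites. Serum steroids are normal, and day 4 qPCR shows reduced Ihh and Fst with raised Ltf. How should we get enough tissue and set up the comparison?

Your gene list will depend most on when these uteri become receptive. The qPCR suggests a blunted progesterone response, which can postpone priming. Day 4 LIF would then arrive too soon, and any sites that formed later would be younger than control sites. Sequencing would report that age difference as gene dependence.

1. Locate the window. Assay Ihh, Hdc, Fst and Ltf in day 4 and day 5 mutants, and see which day resembles day 4 controls. If the progesterone targets never recover, a later injection is unlikely to supply tissue.

2. Rescue on the matching day. For a one-day lag, inject 50 µg LIF intraperitoneally at 09:00 on day 5. Check a pilot group on day 6 with blue dye and COX2 staining, beside vehicle-treated mutants, which sometimes implant on their own.

3. Match samples by time since attachment. Pair day 7 rescued mutants with day 6 controls. Examine Bmp2, Wnt4 and whether vessels enter the normally avascular primary decidual zone, because normal site counts can conceal poor decidua.

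4. Test whether remaining defects reflect insufficient priming by putting both genotypes into diapause. Remove the ovaries on the morning of day 4. Give 2 mg progesterone subcutaneously every day from day 5 until collection. On day 9, give 25 ng estradiol subcutaneously plus 50 µg LIF. Check attachment on day 10 and collect decidua on days 11 and 13.

5. Sequence both the stage-matched and the diapause samples, comparing genotypes within each design and using mothers as replicates. Differences that disappear after prolonged progesterone probably reflect priming. Those that persist are better candidates for a decidual requirement, although missing gland secretions could also contribute.

Support for this schedule is limited to one mutant line, so complete the first two steps before ordering libraries. Even normal decidua would not show that these females can carry to term.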